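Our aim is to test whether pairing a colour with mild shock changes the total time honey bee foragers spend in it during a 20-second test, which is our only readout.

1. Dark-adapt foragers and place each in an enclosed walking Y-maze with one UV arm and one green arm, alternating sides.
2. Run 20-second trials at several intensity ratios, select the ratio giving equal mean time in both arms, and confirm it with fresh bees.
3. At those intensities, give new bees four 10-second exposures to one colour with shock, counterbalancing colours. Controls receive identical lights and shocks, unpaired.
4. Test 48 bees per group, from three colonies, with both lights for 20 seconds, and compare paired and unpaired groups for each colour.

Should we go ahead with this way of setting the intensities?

Bees are much more strongly drawn to UV than to green at equal photon flux, so matching the lamps physically would probably leave a large bias. Setting them by behaviour makes sense. What I need to decide is whether the behaviour being balanced is the one the experiment will measure.

A ratio chosen from first turns might not equalize time spent, and one chosen over several minutes might not hold during the first few seconds, because the eyes adapt. Neither problem applies here. The calibration uses time in each arm over 20 seconds in the walking maze, just as the test does. Alternating sides deals with a favoured arm, and confirmation in fresh bees guards against selecting a ratio that looked balanced by chance.

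I hesitate a little longer over the state of the bees. Calibration uses naive, dark-adapted animals, whereas tested bees will have had 40 seconds of one colour and several shocks. That could reduce sensitivity to the exposed colour or alter attraction to light, moving the balance away from equal time. However, the unpaired controls receive the same lights and shocks, so I expect them to share that shift. The conclusion comes from paired versus unpaired bees within each colour and does not require the controls to remain exactly balanced. The calibration only has to leave room for time to move in either direction.

Equal mean times could also conceal individuals that enter one arm and stay there. That would add variance, but would not create a group difference, and 48 bees per group gives a reasonable chance of seeing a substantial effect. Nor does equal attraction prove equal perceived brightness, but that would matter for a claim that bees learned hue alone, which goes beyond the stated aim.

I am fairly confident that this way of setting the intensities suits the question, and I would go ahead as outlined.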